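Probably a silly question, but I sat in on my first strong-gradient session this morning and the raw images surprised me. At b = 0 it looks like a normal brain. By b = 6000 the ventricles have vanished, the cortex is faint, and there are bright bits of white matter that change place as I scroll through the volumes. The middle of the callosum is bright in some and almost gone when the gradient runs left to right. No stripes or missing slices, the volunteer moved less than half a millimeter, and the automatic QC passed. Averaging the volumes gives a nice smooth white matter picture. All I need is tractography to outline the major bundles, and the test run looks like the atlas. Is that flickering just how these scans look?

Yes, that is exactly how they should look. Each volume measures water motion along a different direction, and signal drops where water moves easily that way. The middle of the callosum runs left to right, so it goes dark with a left-right gradient and stays bright when the gradient crosses its fibers. That flicker is the information tractography uses.

The ventricles vanish because free water loses essentially all its signal at b = 6000, and the cortex is faint because less of its water is tightly confined along any one direction.

With so little motion, a QC pass and bundles that match the atlas, go ahead with your tractography. Just use the individual volumes with their gradient table, since averaging removes the directional information.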